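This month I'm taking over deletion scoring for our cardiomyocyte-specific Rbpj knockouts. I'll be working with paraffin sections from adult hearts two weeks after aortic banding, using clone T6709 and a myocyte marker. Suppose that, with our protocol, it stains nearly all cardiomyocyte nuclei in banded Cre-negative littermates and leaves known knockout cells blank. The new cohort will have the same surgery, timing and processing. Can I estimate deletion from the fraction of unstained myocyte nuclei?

I would worry if undeleted controls were blank too. That happens with T6709 in resting adult mouse heart, where it can miss RBPJ that a total-RBPJ antibody readily shows. The clone doesn't perform alike in every lab, so it has to be checked on the tissue actually being scored, and for a resting cohort I'd run the two antibodies side by side.

Here, though, nearly all matched control nuclei stain and known knockout cells do not. Those are the two things I need from a deletion stain, and they hold under the conditions I'll be using. There is no reason to change antibodies.

First, I'll keep fixation, retrieval, dilution and detection exactly as in our protocol. Every batch will contain a banded Cre-negative section, known knockout material and a no-primary slide, so that a failed run can't pass for efficient deletion.

Second, I'll have the slides coded and image the same ventricular regions in each heart at fixed settings. I'll choose fields in the DAPI channel to keep the RBPJ signal from influencing me.

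Third, I'll identify cardiomyocyte nuclei with the myocyte marker. Fibroblasts and endothelial cells keep the gene, and including them would make deletion look less complete.

Fourth, I'll set one threshold from the positive and knockout controls and apply it to the entire batch. For each mouse, I'll divide unstained myocyte nuclei by all myocyte nuclei counted.

Finally, I'll decode the slides and report that fraction beside the corresponding control value, which shows how often an undeleted nucleus is missed. Each animal counts as one replicate, however many fields I take.

I'm keeping T6709 and scoring the cohort as planned.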